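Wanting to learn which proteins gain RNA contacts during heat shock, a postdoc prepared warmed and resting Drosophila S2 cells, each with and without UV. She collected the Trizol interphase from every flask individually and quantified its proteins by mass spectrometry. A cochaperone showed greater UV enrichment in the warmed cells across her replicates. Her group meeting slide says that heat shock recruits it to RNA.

The slide goes beyond the data. Recovery of free protein rises when crosslinked complexes are present, so her unirradiated flasks underestimate background, possibly by different amounts at the two temperatures. The cochaperone could show this pattern without touching RNA.

For each temperature, she should mix equal amounts of differently SILAC-labeled irradiated and unirradiated cells, and only then add Trizol. Both labels will experience the same carryover. Their intensities, CL and nCL, give the bound-to-free ratio (CL − nCL)/(2 × nCL), which should exceed 3 before she compares conditions. She should also check whether heat simply raises the protein's total abundance.

The binding claim itself requires an immunoblot of purified complexes, split equally and incubated with or without RNase. Removing RNA should return retarded protein to its usual position and intensify that band. Matching bands would indicate mostly free protein, though they would not exclude binding.

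Because this workflow rests largely on human cell work, she should confirm that a known fly binder shifts and tubulin does not. Meanwhile, the slide should read "UV-enriched candidate."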